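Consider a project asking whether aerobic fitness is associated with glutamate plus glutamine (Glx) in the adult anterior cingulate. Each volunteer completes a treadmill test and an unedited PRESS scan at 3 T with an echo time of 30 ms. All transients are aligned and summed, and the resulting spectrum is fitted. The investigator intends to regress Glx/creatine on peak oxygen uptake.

Summed spectra call for caution when they come from HERMES at TE 80 ms. There, adult Glx usually varies more between people than in the GABA difference spectrum and can track linewidth, and neither estimate reliably ranks people as short-TE PRESS does. Reports are mixed, so HERMES users should check this locally.

This spectrum, however, is already short-TE PRESS, and summing its transients is ordinary signal averaging. Inspect linewidths and fit residuals as usual, then run the planned regression on the fitted Glx/creatine values.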